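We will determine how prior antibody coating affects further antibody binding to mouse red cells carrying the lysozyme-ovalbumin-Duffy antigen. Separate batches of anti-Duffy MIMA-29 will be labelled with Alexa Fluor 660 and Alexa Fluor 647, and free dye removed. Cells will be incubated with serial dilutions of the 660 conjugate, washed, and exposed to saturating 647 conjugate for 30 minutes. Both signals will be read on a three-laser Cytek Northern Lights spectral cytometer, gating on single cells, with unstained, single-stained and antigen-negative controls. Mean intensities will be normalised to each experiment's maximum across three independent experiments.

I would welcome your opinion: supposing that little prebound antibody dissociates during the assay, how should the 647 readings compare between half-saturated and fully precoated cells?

Both conjugates are the same antibody and compete for the same epitope. With little dissociation, the 647 conjugate can bind only the sites left free by the first incubation.

The main concern is that Alexa Fluor 660 and 647 overlap substantially, so prebound antibody might be read as newly bound antibody. However, their emission peaks are roughly 20 nm apart, and a spectral cytometer can distinguish them across its red detectors using the single-stained controls. Erasing the expected difference would require misassigning a signal comparable to the full 647 maximum. The likelier effect is extra spread around zero in heavily coated cells, which obscures small residual binding but barely shifts the mean. Cells stained only with saturating 660 conjugate will reveal any offset.

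Different labelling efficiencies matter little, because each dye is normalised to its own maximum. Half-saturation should be judged from the 660 signal relative to its plateau.

Half-saturated cells should therefore give clearly higher 647 readings, roughly 50% of the uncoated maximum after background subtraction, while fully precoated cells should read near the antigen-negative background. Across the titration, the 647 signal should fall approximately linearly as the 660 signal rises.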